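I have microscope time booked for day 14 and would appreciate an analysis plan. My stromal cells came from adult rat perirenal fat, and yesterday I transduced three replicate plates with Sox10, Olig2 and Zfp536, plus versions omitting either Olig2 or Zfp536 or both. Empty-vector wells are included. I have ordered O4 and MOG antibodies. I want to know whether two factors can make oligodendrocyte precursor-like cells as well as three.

Counting O4-positive cells is customary, but it could make both partners look dispensable, because Sox10 alone produces proliferating, O4-positive cells that are incompletely converted. MOG, along with MBP, CNPase and O1, is already detectable in untreated cells.

Move your booking to weeks four and six, as day 14 precedes the first conversions. Order an antibody to myelin-associated glycoprotein (MAG), which is initially absent but arrives early during this conversion. Threshold on your empty-vector wells, then compare each combination with Sox10 alone using 100 × small, branched, MAG-positive cells / intact nuclei.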